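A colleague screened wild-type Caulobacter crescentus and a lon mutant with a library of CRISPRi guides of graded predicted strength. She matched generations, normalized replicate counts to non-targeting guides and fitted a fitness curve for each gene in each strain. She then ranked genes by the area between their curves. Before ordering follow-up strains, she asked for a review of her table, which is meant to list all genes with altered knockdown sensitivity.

The ranking suits genes that respond gradually, but the table may be incomplete. Where slight repression already cripples the wild type, most guides leave the mutant no room to look worse. The curves can part only at the weak end, enclosing very little area even when the difference matters.

The main revision is to add the mutant's fitted fitness at zero predicted strength minus the wild type's. She should compute this for the entire library. Applying it only to her current shortlist would exclude the very genes it is meant to recover. Any fits anchored at zero fitness need redoing, and genes discarded for being flat and heavily depleted should be restored.

She should then obtain 95% intervals for both scores, allowing for replicate variation, and list genes for which either excludes zero, noting the direction and the detecting score.

Before ordering, she should plot the two strains' intercepts against each other to look for a global shift, bearing in mind that removing one can erase shared biology. Each new hit should rest on several weak guides with measurable counts.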